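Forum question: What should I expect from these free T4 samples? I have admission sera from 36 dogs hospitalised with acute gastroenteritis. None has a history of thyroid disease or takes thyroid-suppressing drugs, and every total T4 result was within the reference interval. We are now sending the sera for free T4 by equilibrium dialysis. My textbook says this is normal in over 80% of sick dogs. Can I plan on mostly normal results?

Best answer: Yes. That textbook figure misleads when applied to sick dogs with low total T4, because pooling all sick dogs overstates how often that subgroup has normal free T4. For them, anything from about two fifths to nearly all is possible. Your dogs all have normal total T4, and such dogs almost always have normal free T4 too. Send the samples and plan as you intended. Findings are mixed between laboratories, so check your results against your own laboratory's reference interval.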